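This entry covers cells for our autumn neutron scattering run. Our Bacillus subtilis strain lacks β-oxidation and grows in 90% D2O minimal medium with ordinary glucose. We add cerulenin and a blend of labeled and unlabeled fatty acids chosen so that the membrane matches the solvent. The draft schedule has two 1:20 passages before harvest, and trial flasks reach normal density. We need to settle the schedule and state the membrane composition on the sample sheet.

The schedule allows just two passages and never measures a fatty acid. Dilution predicts 0.25% native chains by then, but only if synthesis stops at once and completely. Actual replacement can be much slower, even in healthy-looking cultures.

1. Adapt the strain to D2O in stages first, so that it does not face two stresses together.

2. Titrate every cerulenin lot, starting near 50 µg/mL, because potency varies. Select a dose that stops unfed cells but lets fed cells grow. Make it fresh and add it immediately before inoculating.

3. Provide palmitic and anteiso-pentadecanoic acids at 8 mg/L each, carried by 10 g/L fatty-acid-free serum albumin. Having a high-melting and a low-melting chain lets cells regulate fluidity.

4. Reserve time for five to eight passages, diluting 1:20 at OD600 0.8–1.0. This allows for both adaptation and clearance. Support for the range is limited, so our own measurements decide the harvest date.

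5. Pair each passage with a flask containing cerulenin but no fatty acids, because growth there reveals a failed block. A clear flask does not rule out slow synthesis.

6. Run GC/MS on fatty acid methyl esters from every passage, since this shows replacement directly. Follow iso-branched chains and anteiso-17:0, which we do not feed. Chains made in this medium are partly deuterated and give broader, earlier peaks than unlabeled ones. Their mass spectra separate them even from supplied chains of identical structure.

7. Keep passaging until native species are undetectable or below the tolerance agreed for the run. Recheck the cerulenin if they level off, because inherited chains alone would keep declining.

8. Analyze the harvest and weight each chain's labeling by its measured abundance when calculating contrast. Cells choose their own ratio, whatever the feed contains.

9. For any early, unanalyzed harvest, record the passage count and write that native chains may remain in unknown amounts. The dilution figure is not a purity.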